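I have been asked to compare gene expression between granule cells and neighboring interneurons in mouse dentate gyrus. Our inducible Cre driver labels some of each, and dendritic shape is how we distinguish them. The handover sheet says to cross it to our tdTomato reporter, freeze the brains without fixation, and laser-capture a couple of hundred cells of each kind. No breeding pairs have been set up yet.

The cross is the decision that matters most. Soluble tdTomato is likely to drain from thawed cells during air-drying. I could probably keep somata visible by embedding fresh and leaving sections frozen until a fast ethanol and xylene series, and I would try that first if color alone identified my cells. Here both types would be red, and I cannot count on seeing dendrites.

I will therefore use a Cre-dependent eNpHR3.0-YFP line. Its fluorophore is part of a protein that crosses the membrane repeatedly, so the cell outline survives processing. It is also a functional pump, which I must remember when interpreting expression.

My first unfixed brain will test visibility, since support for this is only qualitative. I will tune induction toward 10% labeling so that arbors stay separate. Sections of 10–12 µm get five minutes in air, half a minute each in 75%, 95% and 100% ethanol, and a minute in xylene. Then I classify at 40×, capture before bleaching, lyse within about an hour and confirm each pool with markers.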